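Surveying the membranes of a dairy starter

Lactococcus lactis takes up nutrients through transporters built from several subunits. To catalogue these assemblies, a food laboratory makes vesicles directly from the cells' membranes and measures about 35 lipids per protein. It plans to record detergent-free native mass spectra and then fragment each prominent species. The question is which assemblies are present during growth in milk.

A hurried catalogue could omit complexes that were simply never released or identified. Removing glycerol and borrowing a strong liposome supercharger leaves crowded vesicles prone to aggregation, which cuts acquisitions short. Those recipes address up to 1,000 lipids per protein, so at 35, milder charging should do. Spray in 500 mM ammonium acetate containing 5% (v/v) plain glycerol, which both aids in-source release and steadies the membranes. This dose is only a starting point for a new organism. Check that it gives more resolved complexes and longer spraying than no glycerol under unchanged settings.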